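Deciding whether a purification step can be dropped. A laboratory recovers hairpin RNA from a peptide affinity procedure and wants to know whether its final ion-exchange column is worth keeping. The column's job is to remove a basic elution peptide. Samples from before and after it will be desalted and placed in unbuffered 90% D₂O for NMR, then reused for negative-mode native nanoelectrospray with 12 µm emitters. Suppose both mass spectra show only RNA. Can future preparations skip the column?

A quick reading would declare the column redundant and could leave peptide in every later batch. In negative mode, with wide emitters and unbuffered 90% D₂O, a mixture rich in peptide can give the spectrum of RNA alone. The two samples could thus look alike whether the column removes a great deal of peptide or none. Basic peptides do form clear negative ions from H₂O, so the decision needs measurements made under different conditions.

1. Reserve H₂O portions from before and after the column, and search for the peptide in those. This matters more than any instrument adjustment. If only deuterated material is left, use positive mode.

2. Check the original measurement before giving its missing peaks any meaning. Prepare one peptide/RNA mixture in both H₂O and 90% D₂O, and acquire negative-mode spectra without changing buffer, concentration, emitter size or settings.

3. Allow for isotope broadening. An envelope that becomes twice as wide stands about half as tall. A peptide signal that falls much further than its width predicts shows that the solvent is biasing the assay.

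4. Treat source adjustments as secondary. Emitters of about 1 µm recover resolved peaks from an isolated protein in nearly 90% D₂O, but their benefit for peptides in mixtures is not established, so they cannot replace step 1.

5. Give each spectrum its proper job. Negative mode in 90% D₂O is useful for seeing RNA that peptide would otherwise mask. Positive mode is useful for finding the peptide, which dominates there. Neither gives the proportions of the mixture.

Make the process decision from the spectra in step 1. If peptide is present before the column and reduced or gone after it, the column is doing its job and stays in the protocol.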